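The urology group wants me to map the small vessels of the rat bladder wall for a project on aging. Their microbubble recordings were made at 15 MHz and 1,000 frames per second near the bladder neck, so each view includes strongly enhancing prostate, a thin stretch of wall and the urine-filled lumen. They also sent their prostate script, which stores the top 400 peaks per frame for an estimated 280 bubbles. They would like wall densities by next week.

A script that draws the prostate well may still miss the wall completely. Its 400 slots go to whatever is brightest, including leftover tissue echoes and noise, so I cannot assume that all 280 bubbles get one. I could end up reporting poor perfusion in old rats when their weak echoes had merely been thrown away.

So I will begin with two runs that differ only in whether the top-400 rule applies. The lumen gives me a vessel-free reference. Wall vessels that emerge above its background when the rule is off would expose the loss as an artifact. The support for this comes from sparse, qualitative work in eyes, so I need to see it in our own data.

The unrestricted picture will contain false points, and counting them would exchange one error for another. The real work is getting rid of clutter and noise beforehand.

I'll align the frames by phase correlation, then run singular value decomposition on about 800 at a time, rejecting tissue components up to the curve's first inflection. If tissue still shows, I'll try a temporal high-pass around 50 Hz. Its axial speed threshold is sound speed times cutoff divided by twice the transmit frequency, or roughly 2.5 mm/s. Wall flow may be slower, in which case the cutoff must come down.

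Next I'll take the intensity standard deviation from a representative patch of lumen and subtract it from the whole dataset. I'll divide approaching from receding flow by the sign of temporal frequency and localize each with a Gaussian point spread function, testing 3 × 3 pixels against bigger kernels. The top-400 rule stays off. After optimal assignment, only tracks covering at least 10 consecutive frames will count.

I need an almost trackless lumen, a wall distinct from the prostate and sensible counts. Any wall still absent gets labeled as not reconstructed with these settings until I have checked filtering, slice position, sensitivity and blood supply.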